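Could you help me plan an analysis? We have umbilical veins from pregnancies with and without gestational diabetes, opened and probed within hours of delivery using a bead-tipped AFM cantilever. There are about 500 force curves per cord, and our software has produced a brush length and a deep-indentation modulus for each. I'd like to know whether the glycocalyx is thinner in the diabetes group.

Most people would start by comparing median lengths, but missing patches would then pass for thinning. Bare cells often stiffen under load, so the software gives them fictitious short brushes and high moduli.

Instead, fit a two-component Gaussian mixture to log length and log deep modulus, and call the long, soft component covered. Compare two outcomes per cord: the fraction covered and the geometric mean length at those sites only.

Support comes from limited mouse data, so check that your clusters are distinct and their labels form patches when mapped.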